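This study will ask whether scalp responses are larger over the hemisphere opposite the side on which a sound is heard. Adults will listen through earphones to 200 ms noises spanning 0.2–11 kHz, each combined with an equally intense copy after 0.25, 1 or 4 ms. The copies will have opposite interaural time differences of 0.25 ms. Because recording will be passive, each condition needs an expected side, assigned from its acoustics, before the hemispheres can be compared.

The shortest delay equals the interaural time difference (ITD), whereas the others lie in the range where listeners mostly hear the lead. Perceived side therefore reverses within the design. Labels taken from one band could miss this and invert the hemispheric contrast for some conditions.

We will calculate level differences throughout the spectrum from the lead-side gain, 2|cos(πf(D+T))|, and the opposite gain, 2|cos(πf(D−T))|, for frequency f, delay D and ITD magnitude T. They consistently favor the lag at 0.25 ms and alternate at the longer delays.

There, we will predict the overlap's direction from ITDs weighted toward envelope rises, which listeners likely emphasize. Each ear's mixture will enter 64 gammatone filters (0.2–1.5 kHz). Hilbert phase differences divided by 2πf will supply ITDs. Envelope derivatives, standardized within the overlap per band and ear, will supply z. Overlap histograms will be weighted by the product of the ears' 1/(1+exp(−z)), averaged over bands and 100 tokens, and read for shift and skew.

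The hemispheric comparison will use lag-side labels at 0.25 ms and lead-side labels at 1 and 4 ms.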